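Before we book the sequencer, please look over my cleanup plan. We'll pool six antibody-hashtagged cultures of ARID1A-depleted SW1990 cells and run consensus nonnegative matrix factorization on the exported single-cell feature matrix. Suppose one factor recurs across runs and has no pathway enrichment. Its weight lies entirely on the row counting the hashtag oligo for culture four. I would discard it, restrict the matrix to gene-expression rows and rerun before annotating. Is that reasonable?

Yes, discard it and rerun as you propose.

Throwing away an unannotated factor is risky when it is made of the cells' own transcripts. ARID1A-depleted pancreatic cancer cells have a recurrent factor whose genes share no dominant pathway and are only weakly coexpressed, yet it captures real differences among cells. That kind of factor deserves to be kept and compared with factors from shuffled data.

Yours has all its weight on a hashtag. That row counts a synthetic label you add during staining, so the factor simply records how much of that label accompanies each cell. It recurs because the same tag is present in each fit, and it has no enrichment because it contains no genes. Removing it loses no transcriptional signal.

Use the hashtag counts to assign cells to their six cultures, and store those assignments as metadata. Then subset to gene-expression features, select variable genes and run the factorization with your normal settings. Annotate the factors from that run and leave the hashtag factor out of the results.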